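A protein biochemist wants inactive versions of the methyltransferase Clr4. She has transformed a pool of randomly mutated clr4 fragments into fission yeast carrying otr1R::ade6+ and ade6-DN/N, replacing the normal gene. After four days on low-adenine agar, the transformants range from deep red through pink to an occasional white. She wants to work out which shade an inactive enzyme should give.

Pigment accumulates when Ade6 activity is scarce. Each cell has two ade6 loci, so its shade can depend on both. Deleting clr4 gives almost white colonies with ade6-m210, but distinctly pink ones with ade6-DN/N. An inactive enzyme cannot remove more H3K9 methylation than the deletion does. Extra whiteness therefore needs another explanation, such as a chaperone defect, altered transcription or a silenced pigment gene.

It follows that she should plate clr4∆ ade6-DN/N alongside and pick the matching pinks. Laboratories report mixed results, so that control must also verify the expected shade.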